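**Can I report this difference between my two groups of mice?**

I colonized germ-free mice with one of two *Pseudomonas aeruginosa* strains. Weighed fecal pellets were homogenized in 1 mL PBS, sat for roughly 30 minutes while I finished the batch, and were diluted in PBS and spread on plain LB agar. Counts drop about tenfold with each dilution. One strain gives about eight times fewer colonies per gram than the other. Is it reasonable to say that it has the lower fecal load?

**Best answer**

Yes, provided the difference holds up against the variation between animals.

There is a situation in which such a gap can be manufactured at the bench. After about half an hour in PBS, *P. aeruginosa* can remain viable yet form colonies poorly on LB agar containing triclosan, despite its usual resistance. Strains differ in how badly they are affected. People in that position should switch to Vogel–Bonner minimal agar or handle their samples in LB broth.

You plated on plain LB, however. The loss requires triclosan as well as PBS, and that much time in PBS alone does not measurably lower counts. You can keep your buffer and your plates.

For each mouse, take a dilution with distinct colonies and calculate:

CFU/g = colonies × dilution factor × 1 mL ÷ (plated mL × pellet grams).

Compare the log-transformed values between groups, treating each mouse as one observation and allowing for shared cages. Report the fold difference with its confidence interval. No recovery correction is needed.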